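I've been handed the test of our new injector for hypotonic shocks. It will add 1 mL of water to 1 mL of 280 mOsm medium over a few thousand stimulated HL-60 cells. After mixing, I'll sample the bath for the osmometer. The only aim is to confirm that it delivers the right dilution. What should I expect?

This resembles experiments that predict a cell's response from a mixing ratio, which can mislead because cells compensate for moderate insults. These cells can keep their tether force and polarity at 140 mOsm, while 70 mOsm raises tension, perhaps by exhausting membrane reserves or volume control. Labs report mixed results, so anyone claiming a tension increase should check their own dose.

For that to mislead me, though, my answer would have to depend on the cells. I'm measuring the bath. A few thousand cells occupy only nanolitres, so whatever water or solute they exchange can't noticeably alter 2 mL. They may well resist the shock, and the reading will be the same.

I'll expect about 140 mOsm, run the test as written, and pass the injector if the reading agrees within the osmometer's precision.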